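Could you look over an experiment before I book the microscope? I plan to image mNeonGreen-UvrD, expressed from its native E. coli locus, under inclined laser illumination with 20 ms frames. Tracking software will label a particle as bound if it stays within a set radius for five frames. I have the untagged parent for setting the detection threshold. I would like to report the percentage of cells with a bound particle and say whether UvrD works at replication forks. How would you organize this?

A fluorescent protein can give apparently immobile spots without being fused to anything. With manual scoring in growing E. coli, Venus from the recG or rep promoter does so in about 30% of cells, compared with under 1% of untagged cells. Results differ between labs, and it is unproven whether mNeonGreen with automated tracking shares that background or escapes it. Start by checking it on your instrument.

1. Delete the uvrD coding sequence from your fusion, preserving the transcription and translation signals. This strain is your baseline and matters more than anything else here. The parent tells you only about autofluorescence.
2. Confirm that the new strain is about as bright as the fusion. A mismatch could conceal binding or imitate it.
3. Prepare non-replicating fusion cells by washing a stationary-phase culture and keeping it in salts. These show whether the spots depend on replication.
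4. Tag replisome subunits of known copy number to find your detection limit. With Venus and manual scoring, DnaX and HolD, at three and four copies, are visible while single-copy HolA is not, but your limit may be different.
5. Image all strains, including the parent, with identical settings in at least three independent experiments. Fix the tracking parameters in advance and keep strain identities hidden during analysis.
6. Tally stable and transient spots separately. Do not take a midcell or quarter-cell position as proof, since those windows cover about 80% of the nucleoid.
7. For each experiment, subtract the tag-only percentage from the growing fusion's percentage. Separately, subtract the non-replicating percentage from the growing fusion's.

If both differences exceed replicate variation, report fork binding. If the fusion beats the tag alone but stays as high without replication, call fork binding unresolved. If it does not beat the tag alone, a few copies or short visits remain possible, so write that binding was not detected at your calibrated limit.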